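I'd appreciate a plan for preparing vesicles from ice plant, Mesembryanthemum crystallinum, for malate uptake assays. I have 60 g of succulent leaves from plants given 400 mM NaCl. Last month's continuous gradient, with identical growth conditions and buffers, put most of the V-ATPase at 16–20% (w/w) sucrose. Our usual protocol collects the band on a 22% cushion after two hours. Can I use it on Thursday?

Yes, use your usual cushion. It fails when tonoplast is denser than the sucrose beneath it, as in Salicornia bigelovii shoots, where the peak is estimated at 26–31%. That possibility matters for halophytes whose membranes have never been located. Yours already peak at 16–20% under these conditions, so 22% will hold them. A heavier cushion would mainly invite contamination.

On Thursday, homogenize the leaves in your established cold buffer, leaving its EDTA and magnesium unchanged. Clear the debris, pellet the microsomes and resuspend them gently. Layer them over 22% sucrose and spin for two hours at 100,000 × g and 4°C. Draw off the band on the cushion, dilute it, pellet it again and resuspend it in your transport buffer.

Avoid carbonate and urea washes, which open vesicles and disable pumps. Measure protein, then verify that an aliquot gives ATP-driven fluorescence quenching that bafilomycin prevents and ammonium reverses. Once it does, go ahead with malate uptake.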